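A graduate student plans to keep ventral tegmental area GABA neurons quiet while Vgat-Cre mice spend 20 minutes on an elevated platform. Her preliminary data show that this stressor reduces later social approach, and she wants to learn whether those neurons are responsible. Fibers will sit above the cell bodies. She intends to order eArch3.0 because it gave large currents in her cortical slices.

Question 1. What would a quick reading of a negative result get wrong?

Answer. It would dismiss neurons that might scarcely have been inhibited. In awake mice, these cells can start escaping eArch3.0 within a minute of constant illumination. Currents in cortical slices cannot establish how long suppression will hold here.

Question 2. What should she use instead?

Answer. She should express Cre-dependent eNpHR3.0 bilaterally, wait at least four weeks and apply continuous 532 or 561 nm light at about 10 mW. This can reduce firing for 30 minutes. Fluorophore-only mice should get matching light.

Question 3. Given that the evidence is narrow and other groups' experience varies, how can she check?

Answer. She should record light-responsive units for all 20 minutes and calculate 100 × firing with light / firing without light, both measured on the platform. Bins should cover seconds in the opening minute and minutes afterward. Bonferroni-corrected one-sample tests should place each below 100%, with similar depth early and late. Because social testing follows, she should also look for rebound after light offset.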